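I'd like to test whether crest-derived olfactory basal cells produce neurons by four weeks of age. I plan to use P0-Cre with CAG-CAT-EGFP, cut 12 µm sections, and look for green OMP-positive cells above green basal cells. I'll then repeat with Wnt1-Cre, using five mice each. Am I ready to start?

Your repeat keeps the same means of detection, so it would reproduce any oversight. Pharmacists face this when several physical tests approve a milled powder that has lost much of its drug, because none measures content. Both your crosses could similarly miss neurons, making productive basal cells look barren.

With either driver, CAG-CAT-EGFP can give labelled basal cells beneath wholly negative neurons, whereas P0-Cre with ROSA26-lacZ labels some neurons. The evidence across labs is inconsistent, so check by breeding both reporters alongside each other. Before reporting no neuronal progeny, demonstrate that your reporter recombines during the drivers' active period, and that a germline Cre makes it label essentially every OMP-positive cell at four weeks.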